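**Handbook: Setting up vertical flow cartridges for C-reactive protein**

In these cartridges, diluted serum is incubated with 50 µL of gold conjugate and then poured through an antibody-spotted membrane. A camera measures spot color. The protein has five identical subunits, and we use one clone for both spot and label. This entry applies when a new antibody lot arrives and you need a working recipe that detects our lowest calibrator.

1. Find the least antibody that keeps salt-challenged OD 1 gold at an A540/A620 of about 3. This establishes stability, which does not guarantee good capture.
2. Coat gold at 0.5, 1, 1.5 and 2 times that amount, then block and wash. Inspect the spectra, since sparse coatings can allow aggregation.
3. **Test every coating at OD 0.5, 1, 2, 4, 6 and 8, always using 50 µL.** This step matters most. During premixing, detector can cover the epitopes the spot needs, so simply raising coating or concentration may reduce color, even with washed gold and five subunits.
4. Include duplicate blanks and low serum positives throughout. Scarce antigen should be most vulnerable, and surplus gold can stain blanks.
5. Adopt the darkest stable condition with clean blanks. Extend the range if it lies on a boundary, because the optimum may be beyond it.
6. Verify the detection limit with replicated dilutions. Evidence for epitope masking is limited and varies by lab. Some strip assays favor OD 0.5 and others OD 4–6, so measure what these cartridges need.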